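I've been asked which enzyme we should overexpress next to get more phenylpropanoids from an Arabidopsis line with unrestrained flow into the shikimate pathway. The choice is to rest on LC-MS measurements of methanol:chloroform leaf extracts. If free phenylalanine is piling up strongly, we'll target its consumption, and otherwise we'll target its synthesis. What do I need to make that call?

I need phenylalanine values that reflect the leaf. Such plants accumulate arogenate, and unbuffered preparation converts about half into phenylalanine, so a backlog before phenylalanine could look like a backlog after it.

I'll work cold, separate phases with 1% 2-amino-2-methyl-1-propanol at pH 10, and resuspend the dried upper phase in 80% methanol with 1 mM NaOH, leaving just 1–5% conversion. Because arogenate also gives phenylalanine ions after the column, I'll resolve the two and go by the standard's retention time. I'll choose the enzyme from those numbers.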